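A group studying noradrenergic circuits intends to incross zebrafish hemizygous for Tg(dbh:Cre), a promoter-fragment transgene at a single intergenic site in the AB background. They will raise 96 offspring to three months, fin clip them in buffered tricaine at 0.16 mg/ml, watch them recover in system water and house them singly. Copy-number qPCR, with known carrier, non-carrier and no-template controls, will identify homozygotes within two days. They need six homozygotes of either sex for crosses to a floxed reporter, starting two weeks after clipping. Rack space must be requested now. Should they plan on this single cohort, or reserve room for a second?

With one insertion site, a hemizygous incross should give one quarter homozygotes, so 96 offspring should contain about 24, with a standard deviation a little over four. You need six, of either sex. Even if a quarter of the fish were lost during rearing, you would expect 18, and the chance of having fewer than six would be well below one in a thousand. A shortage would take something systematic.

What the qPCR registers is the amount of Cre template in a piece of fin. You want that to identify a homozygote that is alive and able to breed two weeks later. The first link is distinguishing a twofold dosage difference, about one cycle. Your known carrier anchors the hemizygous level, the negative controls expose contamination, and a cohort this large should show the dosage groups. A tandem array would not change the ratio, and you have enough candidates to pass over ambiguous calls.

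The link being assumed is that homozygotes survive and recover like their siblings. The name dbh might give you pause, because losing noradrenaline synthesis could alter recovery from anesthesia. But these fish carry a promoter fragment driving Cre at a separate, intergenic site, so both native dbh copies remain intact. They also have no floxed target described at this stage for Cre to remove. An insertion effect or Cre toxicity at double dosage is possible, but nothing here points to either, and it would have to eliminate about three quarters of the homozygotes to threaten your target. A second cohort of the same genotype would share that problem.

The remaining steps are routine. Buffered tricaine at 0.16 mg/ml is a standard dose, recovery is observed, and single housing keeps each genotype attached to the right fish. Three-month-old AB fish are generally reaching breeding age, two weeks allows ample healing, and a skewed sex ratio matters little when the mates come from the reporter line.

Request rack space for the single cohort. There is no need to reserve room for a second.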